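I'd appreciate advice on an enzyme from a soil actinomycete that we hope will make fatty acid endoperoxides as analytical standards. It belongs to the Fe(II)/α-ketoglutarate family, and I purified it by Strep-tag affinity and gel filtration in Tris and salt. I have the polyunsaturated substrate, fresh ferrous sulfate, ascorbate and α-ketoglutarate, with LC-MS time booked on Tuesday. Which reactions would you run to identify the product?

Keep the ferrous sulfate out of your main reaction. Your protein has seen no chelator and may already carry enough iron. The customary excess can break an endoperoxide's O–O bond and leave a rearranged compound with the same formula, which accurate mass would never expose.

Combine 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mm ascorbate in 50 mM Tris-HCl at pH 7.5. Hold it at 30 °C, sampling early and at 2.5 hours. Prepare a second tube with 100 µM FeSO₄, plus separate controls with 1 mM EDTA, without α-ketoglutarate and without enzyme. Skip the acidification often used to extract fatty acids.

On Tuesday, compare retention times at +31.990 and +47.985 Da. If iron swaps one peak for another of equal mass, scale up the unsupplemented reaction for NMR. Support for this precaution is still slim, so check whether Fe(II) and ascorbate isomerize your isolated product. Matching profiles mean you can supplement freely. If nothing turns over without iron, load the protein with it, desalt and try again.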